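Four days after a mouse heart attack, most fibroblasts containing the activation protein αSMA are still dark for its fluorescent reporter, probably because the reporter lags. The glowing cells are mostly genuine, so nothing looks amiss. My note from this reading is that a label can be right about the cells it marks while missing most of those it should.

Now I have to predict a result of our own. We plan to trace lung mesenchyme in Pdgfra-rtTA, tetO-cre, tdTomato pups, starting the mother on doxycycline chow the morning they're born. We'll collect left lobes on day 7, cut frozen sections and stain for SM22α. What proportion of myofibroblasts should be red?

Again, fluorescence is standing in for a whole population, and any member that stays dark will be subtracted from it. Our dark cells would be Pdgfra cells that never got enough inducer. I expect most red cells to be myofibroblasts, but misleadingly few myofibroblasts to be red. I can't put a number on it.

Waiting helps in the heart, but won't recover cells that stop expressing the driver before recombining. Our trouble is probably poor drug transfer in milk, and one laboratory reports much better labelling when pups are dosed directly. I'll inject each with 100 mg/kg intraperitoneally at birth, which is 15 µL of 10 mg/mL for a 1.5 g pup, and follow with maternal chow at 625 mg/kg. Then I'll count how many PDGFRα-positive cells are red.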